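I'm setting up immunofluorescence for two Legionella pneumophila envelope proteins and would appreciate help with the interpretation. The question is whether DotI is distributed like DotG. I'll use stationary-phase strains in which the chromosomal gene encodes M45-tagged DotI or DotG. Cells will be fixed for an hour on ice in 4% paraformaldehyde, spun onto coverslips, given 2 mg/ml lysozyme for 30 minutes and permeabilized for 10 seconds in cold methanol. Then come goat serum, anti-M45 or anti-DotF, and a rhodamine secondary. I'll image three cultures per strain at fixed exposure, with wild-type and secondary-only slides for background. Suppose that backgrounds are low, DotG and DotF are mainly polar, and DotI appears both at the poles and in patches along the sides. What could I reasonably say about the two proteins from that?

Rhodamine fluorescence marks wherever antibody reaches and binds. If no DotI lay along the sides, lateral patches would have to come from nonspecific binding or trapped antibody. Those should also appear in wild-type cells given anti-M45 and in the tagged DotG strain, yet neither shows them. Uneven permeabilization could instead favour the poles, but lateral DotI staining shows that the same treatment lets the same antibody reach the sides. Polar DotF, detected with a different antibody, further supports the DotG pattern. Fixation may sharpen a continuous distribution into patches, so their exact shape deserves less weight than their position.

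The tag could also alter abundance or assembly. To create this difference, it would have to displace a substantial share of DotI or confine otherwise dispersed DotG to the poles. A short epitope expressed from the chromosomal gene makes gross overproduction unlikely, and DotG agrees with its core-complex partner DotF. DotI has no equivalent corroboration, but nothing here suggests a defect. An immunoblot and an intracellular growth assay would provide reasonable confirmation.

The supported reading is that the two proteins have overlapping but different distributions in stationary-phase cells: DotG is mainly polar, like DotF, whereas DotI occupies both polar and lateral sites. This suggests that some DotI lies outside the polar DotG-containing assemblies. The images do not establish what that lateral pool does, whether the proteins associate at the poles, or their relative amounts, since epitope accessibility may differ.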